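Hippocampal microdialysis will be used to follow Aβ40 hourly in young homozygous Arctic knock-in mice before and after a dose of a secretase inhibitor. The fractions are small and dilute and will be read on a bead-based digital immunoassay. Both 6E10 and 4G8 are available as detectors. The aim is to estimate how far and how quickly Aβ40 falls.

Both detectors will be evaluated. Although Arctic changes the 4G8 epitope, sensitivity also reflects background and peptide accessibility, so excluding 4G8 could discard the better assay. Its thinly documented advantage on MSD plates cannot be assumed on beads.

We will split serially diluted, pooled dialysate between the detectors and adopt the one that quantifies the greatest dilution while passing linearity and spike recovery checks.

Results will be expressed relative to each animal's baseline, canceling any constant detection factor. Concentrations will be labeled nominal unless calibrated against Arctic Aβ40.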